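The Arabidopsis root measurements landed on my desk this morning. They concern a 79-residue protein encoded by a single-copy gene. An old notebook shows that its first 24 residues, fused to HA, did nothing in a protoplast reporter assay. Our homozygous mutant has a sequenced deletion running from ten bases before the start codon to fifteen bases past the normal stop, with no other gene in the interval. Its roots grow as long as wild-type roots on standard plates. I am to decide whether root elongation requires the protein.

Both deletion breakpoints lie outside the coding sequence, which means that these plants cannot make any part of the protein. That is what lets me read the root measurements in the ordinary way.

The HA construct would matter if our line carried a stop at codon 25 and we were using the inactive fusion to call it null. Nine added residues are a large change to a peptide of 24, and they might destroy an activity that the plant's own fragment retained. In that case I would test the exact untagged allele against one making no peptide before interpreting normal roots.

Our line has lost those first 24 codons along with all the others. Whether the tag harmed the fragment therefore has no bearing on my question, and I do not need to repeat the protoplast work. I will plot root lengths for both genotypes, give the breakpoints in the methods, and state that the protein is not required for root elongation on standard plates under our growth conditions.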